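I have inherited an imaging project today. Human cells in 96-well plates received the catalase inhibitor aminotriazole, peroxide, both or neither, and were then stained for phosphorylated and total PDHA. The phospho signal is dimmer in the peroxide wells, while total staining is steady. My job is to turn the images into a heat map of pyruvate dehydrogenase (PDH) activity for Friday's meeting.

What can this antibody actually see? It reports one brake on PDH, but these treatments raise oxidants, which apply another. Reversible oxidation of Cys488, Cys586 and Cys618 on the DLAT subunit can inhibit the complex even as PDHA loses phosphate. The wells I would color as most active probably have less activity than the controls, and wells with unchanged staining could be inhibited too. An oxygen-sensing plate would not settle it, because peroxide can boost respiration on glutamine.

I need an enzyme assay. I will repeat the four conditions in dishes at matched density and timing, isolate mitochondria with phosphatase inhibitors, and divide the PDH rate by protein. Above all, I must check the buffers for reductants such as DTT, which could undo the inhibition before I measure it. Rescue in an extra set given Trolox would support oxidation.

Not every lab sees this pattern, so those dishes will be my check on it. Friday's map gets the label "PDHA phosphorylation," with a note that activity is unmeasured and may have fallen.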